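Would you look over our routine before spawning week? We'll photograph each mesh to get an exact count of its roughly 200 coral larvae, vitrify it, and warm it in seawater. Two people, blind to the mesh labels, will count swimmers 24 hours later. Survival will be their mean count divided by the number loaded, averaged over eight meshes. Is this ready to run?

Most people would ask whether you really know how many larvae go onto each mesh, but your photographs settle that.

What the routine doesn't establish is that the unit being counted stays the same throughout. Whenever something can break into parts that still pass the test for being alive, breakage adds to the score while death subtracts from it. The total can look entirely believable.

Your test is swimming, and vitrified coral larvae can apparently split into pieces that swim well and have a normal outline. Both observers would accept them, agree closely, and overestimate survival together. Finding fewer swimmers than you loaded would not clear you, because deaths can hide the extra bodies.

So add a size measurement before you run it. Have the observers accept only bodies with a control-like shape and directed forward movement, as beating cilia are not enough. Hold untreated larvae from the same batch to the same age, since volume changes with development. Take calibrated photographs of an unbiased sample of about 100 from each group, estimate their volumes, and compare histograms and medians. Put the median volume ratio beside your percentage. If the warmed swimmers are markedly smaller, present the percentage as a ceiling on the survival of whole larvae.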